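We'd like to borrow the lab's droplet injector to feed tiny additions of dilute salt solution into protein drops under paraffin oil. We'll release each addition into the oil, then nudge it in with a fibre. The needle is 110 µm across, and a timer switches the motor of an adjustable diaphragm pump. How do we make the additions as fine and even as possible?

Your dose comes from a source that ramps up each time, behind a gate that opens only at a certain force. With that combination, gentleness can cost you resolution. A slow ramp opens the gate at an uncertain moment, and only long doses come out alike.

The gate is probably the meniscus, which the pump must overcome after starting. Choose low pressure and your smallest dependable addition will be around 50 nL, so you could step straight over a narrow crystallisation window.

Use maximum pressure and pulses of 10 ms or less, which give about 25 nL on this type of injector. Practise in plain oil with your actual salt solution and no restrictor. Reduce the time from 10 ms by 1–2 ms per trial, and keep the briefest setting that still fires evenly. Measure its drops from photographs, allow for about 15% variation, and build larger additions by counting shots.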